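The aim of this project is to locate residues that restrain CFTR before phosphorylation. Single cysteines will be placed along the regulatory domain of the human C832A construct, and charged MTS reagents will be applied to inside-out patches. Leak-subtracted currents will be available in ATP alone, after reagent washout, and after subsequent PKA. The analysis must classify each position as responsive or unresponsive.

Each position will be judged against identically treated C832A, because MTSET alone can lastingly double or triple that background's current. We will calculate F = I(after MTSET)/I(ATP alone) and require it to significantly exceed the parent's F. Responsive sites may rise roughly ten- to twentyfold, whereas threefold does not even demonstrate labeling. Because small baselines make F noisy, we will also report I(after MTSET)/I(after PKA). MTSES will be excluded from screening, since 50 µM strongly and irreversibly inhibits the parent. Evidence is limited and varies across laboratories, so we will first verify both effects.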